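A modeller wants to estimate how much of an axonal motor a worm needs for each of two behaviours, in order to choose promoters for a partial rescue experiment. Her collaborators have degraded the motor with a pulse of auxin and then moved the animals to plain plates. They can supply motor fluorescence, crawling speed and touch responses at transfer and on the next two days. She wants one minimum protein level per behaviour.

The natural first attempt is to plot behaviour against simultaneous fluorescence and read off a threshold. That assumes function responds instantly.

Instead, start the clock at auxin addition. Let protein become insufficient at time a, and let a behaviour persist for a further lag L. Its onset under continuous auxin is D = a + L.

For a pulse of length T, let protein remain insufficient for R hours after removal. The shortage lasts T + R − a, which exceeds L when T + R > D. The behaviour is still intact at removal when T < D. Thus it may first fail during washout if

T < D < T + R.

The plot could then pair minimal protein with normal behaviour, and rising protein with failure, giving a meaningless threshold.

She should therefore obtain D for each behaviour from roughly 1 to 24 hours of continuous exposure, matching stage and age, and follow protein through washout. Thresholds should use only levels held roughly steady for longer than the lag. A fixed lag is a simplification, which she can check with a second pulse length.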